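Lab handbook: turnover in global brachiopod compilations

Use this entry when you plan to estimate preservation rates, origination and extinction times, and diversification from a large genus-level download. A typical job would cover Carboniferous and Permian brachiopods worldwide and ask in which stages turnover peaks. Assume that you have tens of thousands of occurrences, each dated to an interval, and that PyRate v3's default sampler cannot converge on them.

1. Select Gibbs sampling and keep -mG switched off. This choice matters most. Gamma preservation heterogeneity is tempting because genera do fossilise unequally, but on some datasets of this kind it makes Gibbs posteriors shift suddenly after long quiet stretches. Slow mixing is a suspected cause. With the flag off, preservation rates and origination and extinction times are nearly indistinguishable from Metropolis-Hastings estimates, and the match is closer than with it on.

2. Generate ten age-randomised replicates, so that dating uncertainty reaches the final intervals.

3. Run -PPmodeltest to let the data guide the preservation model. For the time-variable Poisson model, set -pP 1.5 0, which lets PyRate estimate the prior's rate parameter.

4. Run 10 million iterations with 10% burn-in. Extend until effective sample sizes are above 200, because successive samples are correlated.

5. Plot each trace in full and overlay the replicates' preservation rates for every bin. A short window can miss a shift, and pooling hides disagreement.

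6. If the rates differ greatly, rerun the two least similar replicates with new seeds and their existing ages. The gap might arise from the age draws or from poor mixing, and fixing the ages tests this. Chains that conflict on the same input are unconverged, however smooth they look, and must not be pooled.

7. For finer diversification rates, export mean times with -ginput, run LiteRate for 200 million iterations, and pool the replicates after burn-in. Bins with no fossils can make LiteRate fail, in which case retain the Gibbs rates.

8. Record that the model disregards preservation differences among lineages, since two samplers can agree and still share a bias. If those differences are your subject, first try Metropolis-Hastings with -mG on smaller subsets.

Allow -mG in a Gibbs analysis only when long independent runs with it agree.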